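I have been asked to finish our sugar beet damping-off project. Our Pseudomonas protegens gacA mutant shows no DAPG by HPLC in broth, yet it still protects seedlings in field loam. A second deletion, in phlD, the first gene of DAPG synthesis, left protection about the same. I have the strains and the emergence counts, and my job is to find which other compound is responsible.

Before hunting, have I really excluded DAPG? Deleting phlD stops phloroglucinol synthesis, but PhlABC may remain active without GacA and convert phloroglucinol from roots or neighbors. Clean broth would hide that. I'll delete phlA in frame in the gacA background and compare all three strains in loam. I'll also grow each with and without a noninhibitory dose of phloroglucinol, measuring DAPG and inhibition. If only the phlA deletion weakens protection, and feeding rescues only the other two strains, my mystery compound is probably DAPG made from outside precursor.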